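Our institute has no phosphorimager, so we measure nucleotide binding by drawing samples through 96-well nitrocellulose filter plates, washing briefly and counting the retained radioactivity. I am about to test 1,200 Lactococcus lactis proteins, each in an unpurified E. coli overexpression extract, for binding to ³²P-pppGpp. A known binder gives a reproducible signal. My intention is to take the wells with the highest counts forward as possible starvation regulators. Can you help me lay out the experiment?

Build the experiment around paired filter plates, so that every extract is measured both alone and with 100 µM unlabeled GTP.

A filter retains host proteins along with the one you expressed. Many GTP-binding proteins accept pppGpp, which raises baseline counts and, when they are overproduced, stretches the plate's spread. A selective regulator can look ordinary against that background, and no follow-up confined to the highest wells will find it. GTP raises the probe's apparent Kd at shared sites by a factor of 1 + [GTP]/Kd(GTP), leaving sites with little GTP affinity largely unaffected.

1. Set aside two aliquots of all 1,200 extracts before budgeting for replicates.
2. Run a small pilot with vector-only extract, a GTPase and a binder known to be selective. Look for GTP to cut the vector and GTPase counts without costing the selective binder its separation. Try other concentrations if necessary.
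3. Prepare the paired reactions with equal extract and equal trace amounts of probe. Keep incubation and washing identical, since bound probe can dissociate during washes.
4. Subtract a protein-free filter blank and divide by input counts to obtain the fraction retained.
5. Give each plate its own mean and standard deviation, using library wells only. Then Z = (fraction retained − mean)/standard deviation.
6. Accept a score above 2.5 on either member of the pair. You need the GTP-free plate because competition also removes genuine targets that recognize both nucleotides.
7. Flag wells that stay positive or turn positive with GTP as selective candidates. Check their actual retention, as less scatter is enough to raise a score.
8. Verify candidates by titrating purified protein and adding unlabeled competitors.

This approach has only slight support from spot assays, and its use on filter plates follows from the binding chemistry, so let your pilot guide you. Expect less gain if background is already low. The result will not establish selectivity at millimolar cellular GTP.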